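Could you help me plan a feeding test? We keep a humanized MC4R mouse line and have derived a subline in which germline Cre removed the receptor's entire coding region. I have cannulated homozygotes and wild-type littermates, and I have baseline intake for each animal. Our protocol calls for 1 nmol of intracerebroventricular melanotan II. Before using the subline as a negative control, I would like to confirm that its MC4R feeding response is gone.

Most people would compare vehicle with the customary strong dose, and that is what you should do.

Such a dose misleads when you want to show that a modified receptor has normal sensitivity, because plenty of agonist can drive a weakened receptor to a full response. That question needs a barely effective dose of the natural ligand alongside a higher one. Your subline, however, has no coding region, and you are asking about complete loss. Extra agonist cannot rescue an absent receptor, so a low dose would add nothing useful.

Give each animal vehicle and 1 nmol melanotan II in balanced order, allowing intake and weight to recover between sessions. Inject two hours before darkness, measure intake over five hours, and normalize to each animal's baseline. Verify cannula placement, since a missed injection also looks like a missing response. Then test the genotype-by-treatment interaction.

Littermates should eat much less, while homozygotes should show little suppression. Melanotan II also activates other melanocortin receptors, so a small residual effect would not by itself imply surviving MC4R.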